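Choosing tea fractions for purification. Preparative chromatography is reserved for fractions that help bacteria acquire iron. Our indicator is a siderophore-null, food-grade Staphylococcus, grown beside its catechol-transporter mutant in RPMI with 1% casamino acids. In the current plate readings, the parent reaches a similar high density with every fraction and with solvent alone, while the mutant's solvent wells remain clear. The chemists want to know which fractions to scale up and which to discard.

Keep every fraction until you have rescreened without casamino acids. Their catechol-like compounds can deliver iron to the parent, concealing useful fractions.

1. Test both strains with and without hydrolysate, each with and without 20 µM FeCl₃, since prevalence across suppliers is unknown. A supplement-driven parent advantage erased by iron suggests a carrier.
2. Use defined medium where iron rescues both starved strains and a known catechol rescues only the parent, so activity is detectable.
3. Prioritize fractions whose OD gain over solvent falls in the mutant and returns with complementation, because that indicates uptake.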